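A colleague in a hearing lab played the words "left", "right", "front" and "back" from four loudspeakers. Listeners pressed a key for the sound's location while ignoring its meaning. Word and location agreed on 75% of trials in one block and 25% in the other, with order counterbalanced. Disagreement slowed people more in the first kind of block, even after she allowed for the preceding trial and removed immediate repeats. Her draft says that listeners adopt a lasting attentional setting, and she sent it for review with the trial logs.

Adjusting for the preceding trial is standard, but it does not look back far enough. A word can retrieve the response made when it was last heard, often several trials ago, speeding the listener if that key is needed again. In her 75% block, such matches occur on three quarters of congruent trials and one twelfth of incongruent trials. In the other block, both rates are one quarter. That imbalance alone could produce her result.

I would ask for this reanalysis:

1. In the unfiltered logs, locate each word's latest earlier presentation within listener and block, from any loudspeaker.
2. Set `match` to +0.5 if the response then is the one required now, and −0.5 otherwise. This is the essential addition.
3. Code congruency as ±0.5 for the current trial (`cong`), preceding trial (`prev_cong`) and earlier presentation (`last_cong`).
4. Remove each word's first presentation per block, and trials with an error at any of those three points.
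5. If block position moderates the congruency-by-block interaction, analyse first blocks separately.
6. Fit a multilevel response time model with `cong * block_type`. On identical trials, add `cong * prev_cong`, `match` and `cong * last_cong` in separate models, recording the interaction and its confidence interval each time.
7. Include the last two additions together, then drop each and compare fit. They represent retrieved responses and retrieved control states, which overlap and cannot be fully separated.

The interaction should fall by about two thirds of the matching benefit. If it disappears, retrieving the latest episode is a sufficient explanation, although control might still show up with unbiased diagnostic items. If some remains, her design cannot tell control from learned word-response contingencies.

Evidence for this account is limited and varies between labs, so she should use these comparisons to check whether it holds for spoken words.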